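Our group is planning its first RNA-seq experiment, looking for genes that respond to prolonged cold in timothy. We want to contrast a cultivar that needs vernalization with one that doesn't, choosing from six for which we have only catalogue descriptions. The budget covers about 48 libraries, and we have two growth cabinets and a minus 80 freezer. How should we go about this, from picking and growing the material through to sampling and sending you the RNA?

Screen the six cultivars first, because catalogue descriptions won't establish a vernalization requirement. Many timothies head without cold in long days, so your contrast may be a strong versus a weak response.

1. Grow about 20 plants per cultivar and split each into ramets. Compare zero and ten weeks at 5 °C, followed by 16 hour days at 18 °C, and record heading. Final leaf number and stem elongation are poor substitutes in timothy, as either can make a cultivar that needs cold look unresponsive. Allow six months, and keep unchilled stock of every plant.

2. Choose the two most distinct cultivars and four consistent genotypes from each. Timothy is an outcrossing hexaploid, so using clones of these across treatments removes much noise. If none differ, try 14 to 15 hour days or screen more northern material.

3. Establish ramets for four weeks at 18 °C in 8 hour days. Then set one cabinet to 5 °C and leave the other warm, matching daylength and light at about 150 µmol/m²/s. Swap cabinets and their settings midway to reduce cabinet effects.

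4. Sample both cabinets at two days, four weeks and ten weeks. Two cultivars, two temperatures, three dates and four genotypes make 48 libraries. The early sample separates cold shock from prolonged responses. If persistence matters more, replace the four week sample with one taken a week after returning to warmth.

5. Take about 100 mg of the youngest fully expanded leaf from a fresh ramet each time, always at the same hour after lights on. Freeze it immediately in liquid nitrogen and store duplicates at minus 80. Note leaf stage, since warm plants develop faster, and grow spare ramets on in 16 hour days to confirm heading.

6. Extract in randomized batches using a plant column kit with DNase, practising on spare leaves first. Aim for 1 µg at 50 ng/µl or more, 260/280 near 2.0 and RIN above 7.

7. Confirm submission details with us, then ship on dry ice with a sample sheet. Request stranded poly(A) libraries and about 30 million 150 base read pairs each.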